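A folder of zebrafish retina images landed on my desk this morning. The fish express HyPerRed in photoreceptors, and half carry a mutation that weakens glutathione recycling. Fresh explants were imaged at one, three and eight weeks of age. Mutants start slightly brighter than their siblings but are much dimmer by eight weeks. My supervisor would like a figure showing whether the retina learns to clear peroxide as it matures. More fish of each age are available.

A sensor's brightness reflects peroxide only while the sensor protein works. Long disruption of redox metabolism can put it out faster than normal ageing does, so these dim retinas might be highly stressed. Sibling controls cannot cancel a loss concentrated in mutants. Support for this effect is limited to flies, which means I must test it here before drawing anything.

For both genotypes at all three ages, I will compare fresh explants with nontransgenic retina to establish background. Then I will permeabilize them and apply 600 µM peroxide followed by 10 mM pyruvate, tuning these starting doses on healthy tissue. Working HyPerRed should brighten and then decline. An age enters the figure only if both genotypes clear background and respond, and I will check pH separately. Dark explants get the label "unmeasurable" and a tally by genotype.

At eight weeks I will also stain fixed retinas for 4-hydroxynonenal, normalized to a stable counterstain in the photoreceptor layer. Extra lipid damage would cast doubt on recovery. Darkness alone establishes neither recovery nor stress.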